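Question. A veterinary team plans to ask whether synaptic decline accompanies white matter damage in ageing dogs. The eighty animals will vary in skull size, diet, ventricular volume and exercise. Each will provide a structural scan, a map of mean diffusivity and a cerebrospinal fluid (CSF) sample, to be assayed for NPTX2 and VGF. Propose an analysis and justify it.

Model answer. The subjects differ in a structural feature that could enter the measurements directly. Whenever a reading responds to structure as well as to the property of interest, unusually built specimens can be assigned a property they lack. Heat-set legume protein gels, for example, can test soft, probably because they contain air pockets, and so be blamed for a weak protein network.

The corresponding spaces in a dog are its ventricles. Large ones may dilute CSF proteins. They may also contaminate neighbouring voxels with fluid whose diffusivity is roughly four times that of white matter. Such dogs would show low protein and high diffusivity, apparently supporting the hypothesis even with healthy synapses and tracts.

The evidence is limited and comes from humans, so this needs testing in dogs. A fractional anisotropy threshold and adjustment for white matter volume cannot be trusted to exclude it. The team should regress ventricular volume on intracranial volume and keep the standardised residual. For each protein and region, they should model diffusivity on protein, age and sex, then refit with that residual in the same dogs. Both coefficients should be reported with confidence intervals, and any that shrinks substantially described as inseparable from ventricular enlargement.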